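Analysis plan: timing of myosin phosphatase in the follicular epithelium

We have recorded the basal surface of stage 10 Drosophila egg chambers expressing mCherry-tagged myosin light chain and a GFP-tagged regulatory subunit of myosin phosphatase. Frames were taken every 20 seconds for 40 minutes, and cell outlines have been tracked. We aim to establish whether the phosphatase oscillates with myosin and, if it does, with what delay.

The primary measurement will come from a small region where myosin accumulates, compared against the whole-cell mean. During a pulse, phosphatase shifts toward that patch while its basal total barely changes. Any mask covering most of the cell therefore cancels gains against losses, even with junctions excluded.

1. We will register cells on their centroids and average the myosin channel over time.
2. Using myosin alone, we will center a square on the brightest medial patch, inside its half-maximum contour and clear of junctions. It will stay fixed relative to the cell.
3. Both channels will be measured in the square and the full outline, corrected for bleaching, and divided by their means.
4. The first local autocorrelation peak after zero will give the period. The τ maximizing corr[myosin(t), phosphatase(t + τ)] will give the delay, with positive values meaning phosphatase trails.

Local oscillation alongside a flat total will be taken to suggest redistribution. Since no optimal square size is established, we will vary it in a few cells and adopt the smallest giving a stable delay. An inert fluorophore will control for contraction and focus artifacts.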